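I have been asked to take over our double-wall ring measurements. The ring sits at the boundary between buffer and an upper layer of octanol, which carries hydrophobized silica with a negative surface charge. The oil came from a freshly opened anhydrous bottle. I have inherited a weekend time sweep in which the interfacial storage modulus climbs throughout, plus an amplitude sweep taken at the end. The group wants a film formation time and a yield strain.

Before fitting anything, I need to know whether there is a film. A ring, like a bicone, feels sediment lying on the interface as well as adsorbed particles. The interface is probably negative and may repel this silica. Meanwhile, octanol takes up water, which appears to weaken repulsion between particles until they clump and fall. A growing deposit could explain the whole climb.

A single-particle Stokes estimate would miss the clumps. Presaturating the oil could make things worse by supplying the water immediately. My plan is therefore as follows.

1. I will stand the dispersion in dry, partly wet and saturated octanol, and in dry octanol over buffer, for a whole weekend. The vessels must match the trough's material and oil depth, since plastic tubes can hide settling. I will follow haze and supernatant concentration.

2. I will convert the loss to monolayers with N ≈ ΔcH/(0.6ρd), where Δc is mass concentration lost, H is oil depth, ρ is particle density and d is diameter. Many monolayers would mean far more material than adsorption explains.

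3. If water promotes settling, I will rerun with dried oil and interpret only the time before appreciable deposition. An amplitude sweep on sediment cannot give a film's yield strain.

4. I will measure pendant drop tension against particle-free oil at several pH values, ideally with positive particles as a control. A decrease supports adsorption once impurities are excluded, although no change leaves sparse adsorption possible.

5. If haze and unchanged tension accompany the endless rise, I will report probable sedimentation with no evidence of spontaneous adsorption. That would not rule out stabilizing emulsions, where mixing can overcome the repulsion.

The evidence for this mechanism is indirect and limited to silica in octanol, and the effect of presaturation is inferred from settling. My own vessels will have to set the cutoff time.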